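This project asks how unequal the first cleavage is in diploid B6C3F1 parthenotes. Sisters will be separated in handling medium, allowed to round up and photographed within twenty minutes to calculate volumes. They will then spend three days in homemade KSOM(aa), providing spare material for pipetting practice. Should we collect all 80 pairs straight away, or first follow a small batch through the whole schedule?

Distortion by pipetting might seem to threaten the volumes, but the cells regain their round shape before being photographed.

The plan does impose two interventions together, and culture conditions proven for each alone can fail with both. Indeed, split parthenotes can develop very poorly in KSOM(aa) that suits intact parthenotes and fertilized halves, for reasons unknown. A project needing their blastocysts should begin with a single-step human IVF medium and compare media on those halves before fixing its numbers.

For that failure to affect a result, though, the result must depend on development in culture. Yours is recorded before that culture starts. Many halves may well arrest, but this cannot change a photograph or remove a pair from the data.

Collect all 80 pairs straight away. Allow for ordinary activation and splitting losses, calculate each pair's volume ratio, and keep the spare cells in KSOM(aa) as proposed.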